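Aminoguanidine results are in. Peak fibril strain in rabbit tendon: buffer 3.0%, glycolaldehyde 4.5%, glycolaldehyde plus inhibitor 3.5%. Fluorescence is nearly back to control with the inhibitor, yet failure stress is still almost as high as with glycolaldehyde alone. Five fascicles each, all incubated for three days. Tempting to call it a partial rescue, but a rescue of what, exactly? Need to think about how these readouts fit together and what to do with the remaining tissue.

For now, I can call it prevention of most of the fluorescence, with an apparent reduction in the fibril strain effect. The inhibitor removes about two thirds of the strain increase, but hardly touches strength. Assuming it went in with the glycolaldehyde, "attenuation" is a better word than "rescue".

The inhibitor may be preserving the starting D-period. Strong glycation can shorten it, though that needs checking for glycolaldehyde. Starting about 1 nm shorter with glycolaldehyde and 0.3 nm shorter with the combination would give these strains at an identical peak period. So I'll first compare starting periods at a common pre-stress. If they differ, I'll compare absolute D at yield, before peaks broaden or split, with percentage strain secondary.

For strength, my best bet is that cross-links remain which fluorescence doesn't report. Many are non-fluorescent, and a modest number might be enough to raise strength nearly to its ceiling. The next possibility is that the mismatch is mostly scatter, since five fascicles may not separate 3.5% from either neighbour. The third is measurement: smaller areas would inflate stress, and peak fibril strain depends on whether the beam was near the failure site and when the last good frame fell.

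Before using more tissue, I'll plot individual values by rabbit, put confidence intervals on the direct inhibitor versus glycolaldehyde comparison, and check failure force and area separately. I'll also plot stress against absolute D, taking slopes in MPa/nm. Similar stress with less fibril extension should mean either a steeper slope, suggesting stiffer or more evenly recruited fibrils, or an early plateau in D, suggesting that sliding takes over or the beam sampled a region that stopped loading.

The most useful new experiment is a glycolaldehyde dose series, say a tenth, a third and the full concentration, alongside buffer, the combination and aminoguanidine alone. I'll keep three days, match pH and spread each rabbit's fascicles across treatments, aiming for eight per group. If the combination behaves like a lower dose, simple scavenging explains it. If it's stronger at matched fluorescence, the inhibitor is probably changing the mix of products. If tissue is short, I'll drop one intermediate dose.

Before that, though, I'll reserve offcuts and the broken ends for DSC or pepsin solubility. Raised thermal stability or persistent insolubility despite control-level fluorescence would support residual cross-linking, and justify sending a frozen portion for LC-MS.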